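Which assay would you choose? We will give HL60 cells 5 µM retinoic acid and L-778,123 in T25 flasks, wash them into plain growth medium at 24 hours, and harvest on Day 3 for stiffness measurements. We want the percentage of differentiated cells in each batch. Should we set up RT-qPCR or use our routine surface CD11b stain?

Staining relies on treated cells to present the marker, and treatments can skew a result by acting on such intermediate steps. Degrading transcriptional cofactors, similarly, can raise an introduced protein's abundance and possibly mask its weaker chromosome binding.

The trouble requires that step to remain disturbed. With continuous L-778,123 it does: surface CD11b stays low in differentiating cells, probably because trafficking is impaired. But you remove the compound after a day, which allows surface markers to develop, and that pulse of 5 µM retinoic acid is enough to induce them.

Use your routine stain, which gives the percentage that bulk RNA cannot. Count live CD11b-positive cells against your usual undifferentiated control, however round their nuclei remain.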